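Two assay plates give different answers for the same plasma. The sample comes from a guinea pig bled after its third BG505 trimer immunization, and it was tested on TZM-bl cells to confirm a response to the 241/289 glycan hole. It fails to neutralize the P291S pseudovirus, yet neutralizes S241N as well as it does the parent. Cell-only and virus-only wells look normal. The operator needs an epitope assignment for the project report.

Most people would repeat the S241N plate and trust P291S as evidence for the hole. Both plates may be right, however. P291S also blocks C3/V4 antibodies, either through the added glycan or the lost proline. A double knock-in presumably shares this ambiguity.

**Extend the panel.** Assay the parent, both single knock-ins and T465N together with individual glycan 339, 363 and 392 knockouts and substitutions at 357–360 and 396. A reference hole antibody should still neutralize most C3/V4 mutants, and a broadly neutralizing antibody will reveal global sensitivity shifts. Compute 100 × mutant ID50 / parent ID50. Count values below 50% as losses, using a lower cutoff if replicates vary nearly twofold.

**Make the call.** With S241N tolerated, loss at 357–360 or 396 plus dependence on glycans 339/392 supports C3/V4. The residue changes alone cannot decide, since they also impair C3/465 antibodies. Those antibodies should lose activity on T465N and largely tolerate P291S, which fits this sample poorly. T465N itself is not a proven discriminator. If nothing else drops, write "P291S-sensitive, epitope unresolved."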